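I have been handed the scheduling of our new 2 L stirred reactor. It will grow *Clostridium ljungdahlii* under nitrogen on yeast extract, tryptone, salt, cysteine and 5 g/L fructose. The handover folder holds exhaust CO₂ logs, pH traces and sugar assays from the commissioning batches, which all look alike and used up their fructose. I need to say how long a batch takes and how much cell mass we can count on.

Before booking anything, I notice that nobody adds iron. This broth runs short of it, after which cells finish their sugar reproducibly while building little biomass. I'll check the logs for a flat CO₂ rate with fructose remaining, and resist blaming pH. Then I'll split one preculture between runs with and without 20 µM iron(II), or 5.6 mg/L ferrous sulfate heptahydrate. I expect roughly half the batch time and substantially more cells, though our lots need checking. Once the rate climbs until the sugar is gone, I'll set the schedule.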